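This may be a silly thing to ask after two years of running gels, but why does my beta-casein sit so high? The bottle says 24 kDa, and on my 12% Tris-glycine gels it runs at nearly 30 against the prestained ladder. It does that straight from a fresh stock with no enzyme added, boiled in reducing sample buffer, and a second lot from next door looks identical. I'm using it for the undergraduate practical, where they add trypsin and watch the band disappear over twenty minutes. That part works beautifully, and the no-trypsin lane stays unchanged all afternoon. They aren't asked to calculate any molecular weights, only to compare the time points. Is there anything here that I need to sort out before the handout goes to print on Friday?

No, there's nothing to sort out. Beta-casein is well known for running at around 30 kDa on Tris-glycine SDS gels, and the 24 kDa on the bottle is correct.

A gel only reports true mass when a protein binds SDS and unfolds much as the standards do. Beta-casein is unusually rich in proline and has a very acidic, phosphorylated stretch near its N-terminus, so it behaves differently in SDS and moves more slowly than its mass predicts. Prestained ladders are also only approximate, which can add to the gap. With two lots matching and a stable no-trypsin lane, you have all the checks you need.

There are two optional additions for the handout:

- You could head off the same question from students with "Beta-casein (24 kDa) normally runs near the 30 kDa marker, so follow that band across your time points."
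- A labelled photo of one of your own gels would help them find the band, and gives any group whose gel fails something to interpret.

It can go to print on Friday.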